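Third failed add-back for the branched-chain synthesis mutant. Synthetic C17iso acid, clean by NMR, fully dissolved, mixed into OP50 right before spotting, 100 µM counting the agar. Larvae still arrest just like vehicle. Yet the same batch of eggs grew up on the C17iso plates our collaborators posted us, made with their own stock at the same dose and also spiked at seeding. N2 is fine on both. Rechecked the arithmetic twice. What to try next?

Try C17iso methyl ester, and ask your collaborators whether that is what they use. When mixed into bacteria at seeding, a free acid can fail where its ester rescues, possibly because the ester crosses membranes more easily. That may not be the cause here, so test both forms at 100 µM with matched vehicle. For a 10 mL plate, mix 10 µL of 100 mM stock in ethanol into the OP50.

Also swap stocks and get their exact seeding protocol. Their plates show that your eggs can be rescued at this dose, so if they use the free acid too, consider these causes:

- The compound could be pure but wrong. An anteiso isomer, straight-chain C17 or a neighbouring chain length would all give a clean spectrum. Have the NMR reread for identity, looking for the six-proton doublet near 0.86 ppm. Then compare methyl esters of both stocks by GC-MS, including a co-injection, since mass alone won't distinguish isomers.
- Less may reach the worms than you think. A clear stock can precipitate on meeting the culture, especially when a whole plate's dose goes into a small seeding volume. Look for crystals in the mixture and lawn, and copy their solvent, temperature and mixing order. An internal standard in the GC run will also check your stock's real concentration.
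- The lawns or agar may differ. Compare bacterial strain, culture density, live versus killed cells and time since seeding, since these can affect how much lipid the worms eat.

To separate these in one experiment, test both stocks on both labs' unseeded plates, using one OP50 culture and one batch of eggs. Include vehicle and, if possible, one of their finished plates. If failure follows your stock, analyse or replace it. If it follows your agar, adopt their recipe. If only their finished plate works, the cause is your bacteria or handling.

While waiting for the parcel, submit the GC sample and try a freshly weighed stock at 100, 250 and 500 µM with matched solvent. Rescue only at higher doses would suggest poor delivery. Healthy N2 argues against toxicity, but says nothing about activity, because it makes its own C17iso.

If you need results soon, use their stock or buy the authentic ester, methyl 15-methylhexadecanoate.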